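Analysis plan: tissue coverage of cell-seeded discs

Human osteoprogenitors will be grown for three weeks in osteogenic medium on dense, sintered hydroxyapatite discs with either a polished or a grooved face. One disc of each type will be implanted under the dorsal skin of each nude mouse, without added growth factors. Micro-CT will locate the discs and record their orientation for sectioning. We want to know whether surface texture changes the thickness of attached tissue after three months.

Keep the twelve-week endpoint, with CT at baseline and at weeks 4, 8 and 12. An early finish is needed when the imaging target is mineral laid down in a cultured hydrogel and implanted subcutaneously without an osteoinductive factor. Such deposits can vanish after roughly five weeks. Here the target is dense, sintered hydroxyapatite, which resorbs very slowly and will remain easy to see throughout. There is no reason to shorten the study or add BMP-2 to preserve it.

All scans will use identical acquisition settings. The final scan will guide sections through the centre of each disc, perpendicular to the test face and across any grooves. An observer will measure attached tissue thickness at evenly spaced positions and average the readings for each disc.

The primary estimate will be the mean within-mouse difference, grooved minus polished, with a 95% confidence interval from a paired analysis. Because the ceramic is itself radiopaque, its CT signal will not be counted as new bone. Tissue type will be identified by histology.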